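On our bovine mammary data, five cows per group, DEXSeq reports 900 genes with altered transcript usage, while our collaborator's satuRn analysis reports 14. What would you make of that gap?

I would suspect that 900 is inflated and 14 is conservative. DEXSeq can be liberal on raw transcript counts, while satuRn's empirical null correction often leaves little signal with five per group. First confirm that you used the same quantification, filters and design, then check these:

1. Ask which satuRn column was used. If regular_FDR gives hundreds of hits and empirical_FDR gives 14, the correction explains the gap. Inspect its diagnostic plot, since widespread real effects or unmodelled variation can both broaden the estimated null.
2. Check what DEXSeq tested. Exon bins and transcripts answer different questions, and gene totals should come from perGeneQValue. Rerun both, keeping transcripts with at least ten counts and 10% usage in five samples. Give DEXSeq counts divided by catchSalmon's overdispersion (from Gibbs or bootstrap samples) to correct for read ambiguity. Give satuRn raw estimated counts, as division can worsen its ranking.
3. Plot the top hits cow by cow. One animal with subclinical mastitis, a different lactation stage or a fatty biopsy can drive many calls. Check immune, milk protein and adipocyte markers, and model any clear covariate.

I would also run diffSplice (edgeR 4.6 or later) on the divided counts, as it tends to balance power and false discoveries better. These tendencies may not hold in variable cows, so check all three by shuffling the group labels about twenty times. If a method routinely finds hundreds, distrust its list. If DEXSeq finds almost none and ranks genes much as satuRn does, satuRn is probably too strict here.

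For follow-up, start with shared hits, then add highly ranked genes with usage shifts above ten percentage points that are consistent across cows.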